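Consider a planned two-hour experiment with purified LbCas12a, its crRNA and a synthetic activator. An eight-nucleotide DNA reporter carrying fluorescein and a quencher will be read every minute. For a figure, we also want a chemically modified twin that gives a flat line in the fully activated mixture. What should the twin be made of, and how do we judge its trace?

Fluorescence rises when a cut separates dye from quencher. Subtracting the same reporter's no-target trace removes background, leaving

ΔF(t) = F(with target) − F(without target) ≈ a × C × f(t),

where C is reporter concentration, f is the fraction cut and a is the signal gained per unit concentration cleaved.

A flat line thus requires f to remain essentially zero. One cut anywhere between the labels is enough to light a molecule, and cut molecules accumulate, so merely slowing the enzyme won't do. That excludes full 2′-O-methyl and full phosphorothioate, both of which activated LbCas12a still cleaves. It also excludes partial locked nucleic acid (LNA), which delays or relocates cuts. LNA at every position leaves cleavage undetectable.

Inactive enzyme would also give ΔF = 0, and protection results differ across labs. Hence we need four traces: twin and plain DNA, each with and without activator, followed for perhaps four hours.

We make all eight positions LNA, and accept the twin when its ΔF stays within noise while that of DNA grows.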